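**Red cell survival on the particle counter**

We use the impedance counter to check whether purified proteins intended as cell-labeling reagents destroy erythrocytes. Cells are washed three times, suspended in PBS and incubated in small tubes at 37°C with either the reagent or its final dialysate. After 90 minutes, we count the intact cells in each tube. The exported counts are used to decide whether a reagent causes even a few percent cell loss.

Passing a reagent because its count equals the dialysate count could miss real lysis. Cells can burst in protein-free buffer, and a protein may save some while destroying others, leaving the totals equal.

1. **Add tubes of bovine serum albumin (BSA) in dialysate to define zero loss.** These supply the missing protection. Match each reagent dose by molarity, and also by mass if the proteins differ greatly in size.
2. **Count reagent, BSA, dialysate and fully lysed tubes together.** Start from one suspension so that counts are comparable.
3. **Compare with time zero.** Substantial loss in BSA signals a poor reference, so adjust its concentration, use fresher cells or shorten the incubation.
4. **Convert counts, N, to percent lysis.** Use 100 × (N_BSA − N_reagent) / (N_BSA − N_lysed). Record dialysate separately, because the gap must be measured in your own tubes.
5. **Confirm small losses with a dose series and another inert protein.** Counting noise or weaker protection than albumin provides can resemble lysis.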